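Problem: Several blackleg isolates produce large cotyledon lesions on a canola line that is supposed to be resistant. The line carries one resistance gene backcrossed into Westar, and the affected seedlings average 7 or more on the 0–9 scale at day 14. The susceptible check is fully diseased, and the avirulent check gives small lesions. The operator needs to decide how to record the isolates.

The Westar parentage is the detail that matters. In this background, some resistance genes respond so feebly that an avirulent isolate can score several points higher than it would elsewhere, well past the customary cutoff of 6. Other avirulent isolates still give small lesions on the same line, so a successful check proves little.

Record the isolates as undetermined and repeat the test with verified, homozygous seed carrying the same gene in a strongly expressing background, such as a Topas introgression line. Include its parent without the gene, several known avirulent isolates and a virulent one. Read about 32 lesions on eight seedlings per combination at days 10 and 14. Each isolate must exceed about 8 on the parent by the second reading, or its test needs repeating.

Take cutoffs from the controls, expecting roughly 2–5 for avirulence and above 8 for virulence. Clear resistance on the new line indicates avirulence despite the original lesions. Record virulence only if disease there comes close to that on the parent.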